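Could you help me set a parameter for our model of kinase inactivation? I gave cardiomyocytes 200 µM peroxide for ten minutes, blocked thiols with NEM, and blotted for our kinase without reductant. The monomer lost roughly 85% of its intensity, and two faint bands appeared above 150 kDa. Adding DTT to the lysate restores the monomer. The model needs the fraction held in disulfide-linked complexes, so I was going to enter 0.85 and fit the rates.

Measure that fraction before fitting. Much of your kinase could still be monomer that the antibody misses until it is reduced. Adding DTT to lysate both unmasks monomer and releases complexes, so recovery cannot distinguish them.

Run a diagonal gel. Separate without reductant, excise the lane, and reduce it, starting with 500 mM DTT at 65 °C for 15 minutes. Run it across a second gel and blot. Quantify the diagonal monomer spot, D, and the same-height spots from larger species, C. Enter C/(C + D) as an approximate value.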